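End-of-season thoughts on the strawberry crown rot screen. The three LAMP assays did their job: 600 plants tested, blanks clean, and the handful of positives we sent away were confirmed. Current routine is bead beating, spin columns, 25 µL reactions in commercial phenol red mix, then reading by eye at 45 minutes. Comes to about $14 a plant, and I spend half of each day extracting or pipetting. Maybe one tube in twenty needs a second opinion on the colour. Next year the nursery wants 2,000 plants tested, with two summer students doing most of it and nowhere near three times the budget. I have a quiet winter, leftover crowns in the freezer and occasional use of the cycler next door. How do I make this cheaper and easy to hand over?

I'd spend the winter replacing the columns with a crude extract and cutting reactions to 10 µL. Together, those could plausibly get you to $4 to $6 a plant and remove much of the bench work.

Start by bead beating about 50 mg from the lesion margin in 500 µL of 20 mM NaOH with 2% PVP to bind phenolics. Heat at 95 °C for five minutes, spin, and try 1 µL of 1:10, 1:20 and 1:50 water dilutions. Phenol red mix is barely buffered, so reject any dilution that shifts the starting colour. If inhibition persists, try cellulose dipsticks, then magnetic beads.

Compare against columns on about 30 positive and 30 negative crowns, covering all three targets and some weak infections. Settle the extraction first, then shrink the volume, using a heated lid or oil overlay. Use the cycler with a fluorescent dye to choose the dilution and check that weak positives finish comfortably before 45 minutes. Recheck on fresh crowns in spring, since freezing helps release DNA.

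Weak reactions can amplify without making enough acid to turn yellow, sometimes with just one primer set. So spike healthy crown with tenfold dilutions of each target, extract, and compare colour with buffered fluorescent LAMP. If colour misses more, try 60 minutes and recheck blanks. If the gap persists, confirm that target's negatives on the cycler.

If it's still too dear, homemade mix with bulk warm-start Bst is cheaper, though you take on the quality control. Pooling five extracts also pays when under about 10% of plants are positive, but only if your weakest positive for each target survives the extra dilution. Fluorescence would settle most doubtful calls, but I'd only switch entirely with daily access to a reader.

For the students, freeze ready-dispensed strips or plates once you've checked that they store well, and rack extracts to suit a multichannel. Include an extraction blank, a no-template control and weak positives each run, plus a plant COX reaction per sample to catch failed extracts. Photograph under fixed lighting beside a colour card, repeat ambiguous tubes once, and column-extract anything unresolved.

Give them a one-page protocol and a blind panel of 20 crowns to pass first. Above all, finished tubes stay shut and away from the setup bench, because carryover can cost you weeks.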